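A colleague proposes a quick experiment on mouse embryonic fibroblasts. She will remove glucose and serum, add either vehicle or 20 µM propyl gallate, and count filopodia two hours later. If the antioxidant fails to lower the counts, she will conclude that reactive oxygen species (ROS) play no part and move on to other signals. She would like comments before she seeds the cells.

Relying on one antioxidant is common, but it can falsely exclude ROS. In starved U2OS cells, propyl gallate increases filopodia even though the response requires H₂O₂. That isn't established for fibroblasts, so she should compare fed cells with starved cells given vehicle, propyl gallate or catalase. If both agents inhibit, she can keep propyl gallate. If only catalase does, she should drop propyl gallate from this test. If neither does, she should confirm that her catalase blocks the effect of added H₂O₂, then test intracellular ROS before moving on.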